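Can a cell be too badly harmed to register as harmed? In cultures infected with a fluorescent reporter virus that fuses cells, the dying cells go dark, though some remain attached. Scoring by fluorescence calls these advanced infections uninfected. Any indicator that fades as injury progresses can make severe cases resemble unaffected ones.

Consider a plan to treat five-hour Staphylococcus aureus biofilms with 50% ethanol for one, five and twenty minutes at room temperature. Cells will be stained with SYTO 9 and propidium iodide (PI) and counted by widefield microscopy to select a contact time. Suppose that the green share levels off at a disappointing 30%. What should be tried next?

Like the viral reporter, the red signal depends on contents that a dying cell may lose, in this case the nucleic acids that PI binds. The plateau might therefore include wrecked cells, and moving to stronger ethanol could mean abandoning an adequate treatment.

The remedies differ, however. The virologist must find dark cells, whereas the microbiologist must question bright ones. SYTO 9 also attaches at the cell boundary and resists replacement by PI there. Bacteria that seem to have lost their nucleic acids can thus become green rings, indistinguishable from live cells in widefield. Barring substantial extracellular PI staining, the plateau means at most 30% survival and at least 70% damage among imaged cells.

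Reports of this effect are inconsistent, so the next experiment should test for it. Repeat the exposures with untreated and killed controls, resolve the green cells by structured illumination, and move hollow, PI-negative rings into the damaged class. If half were hollow, the intact share would be 15%. If nearly all have green interiors, rings do not explain the plateau. In either case, obtain colony counts before changing the treatment.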